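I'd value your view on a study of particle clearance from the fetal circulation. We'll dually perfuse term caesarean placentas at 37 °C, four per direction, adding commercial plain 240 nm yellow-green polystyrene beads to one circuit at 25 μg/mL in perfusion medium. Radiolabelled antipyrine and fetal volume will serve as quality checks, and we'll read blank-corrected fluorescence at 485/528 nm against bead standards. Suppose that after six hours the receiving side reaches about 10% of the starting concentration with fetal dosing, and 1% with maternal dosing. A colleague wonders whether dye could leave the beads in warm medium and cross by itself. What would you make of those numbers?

Fluorescence reports the dye, so the colleague's question is reasonable. However, the hydrophobic dye in such beads is normally held within polystyrene, which remains glassy at 37 °C, and release should be slight. The two directions also provide an internal check. The same beads sit in the same warm medium, and a freed lipophilic dye should diffuse across about equally well either way. With comparable circuit volumes, dye sufficient to give 10% on the maternal side should give something similar on the fetal side. Only 1% appears there, so free dye could explain much of that small signal, but only about a tenth of the larger one. Ultrafiltering or pelleting receiver samples would check this.

Bulk leakage could be directional, because fetal perfusion pressure exceeds that in the intervillous space. To explain the whole result with equal reservoirs, roughly a tenth of the fetal volume would have to cross carrying its beads, or 10 mL from a 100 mL circuit. The planned volume monitoring would readily show that, provided cumulative loss is compared with bead transfer as well as with the hourly acceptance limit. Losses well below that amount would exclude it as the main explanation.

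With fetal volumes holding steady, the numbers are best read as real, preferential fetal-to-maternal passage of beads, reaching about 2.5 μg/mL against at most about 0.25 μg/mL in the opposite direction. Dye release is unlikely to explain the asymmetry, and any shared dye background would make the true ratio greater than tenfold. The result supports placental clearance from the fetal circulation, although it does not identify the transport mechanism.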